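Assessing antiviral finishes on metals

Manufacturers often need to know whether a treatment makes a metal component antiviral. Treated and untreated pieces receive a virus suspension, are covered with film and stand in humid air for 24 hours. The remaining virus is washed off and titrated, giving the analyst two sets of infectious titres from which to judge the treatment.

Most analysts first subtract the log titres and read zero as inactivity. That assumes an inert metal. Yet stainless-steel filter alone can reduce recoverable coronavirus OC43 more than ten-thousandfold under these conditions, although evidence is narrow and each pairing of virus and metal needs checking.

Incubate virus identically in three empty plastic dishes. Their loss represents natural decay, and any extra loss on untreated metal represents substrate activity. Where that is substantial, retest with about three hours of uncovered drying, accepting the coating's reduction once untreated metal behaves like plastic.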